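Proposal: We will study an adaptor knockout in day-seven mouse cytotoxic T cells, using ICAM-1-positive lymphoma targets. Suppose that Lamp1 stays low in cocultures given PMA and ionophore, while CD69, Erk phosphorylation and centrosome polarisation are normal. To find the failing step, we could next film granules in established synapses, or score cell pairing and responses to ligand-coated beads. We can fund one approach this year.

Review: Both options follow from a negative result at the end of a chain of requirements. Such a result can conceal an intact activity, because any other broken link gives the same silence. Yeast two-hybrid tests can miss real binding this way, probably because one partner is destroyed before it can switch on growth.

Here the easily forgotten link is attachment. Filming would presume a granule fault, and selecting established synapses would discard the very cells that failed to attach.

Fund the second approach. The drugs get around proximal receptor signalling, yet target-driven secretion can still require integrins. Talin-deficient cells degranulate poorly with normal Erk phosphorylation and polarisation, so those results offer no reassurance. Because experience elsewhere is mixed, check whether LFA-1 blockade lowers Lamp1 in your drug-treated control cocultures.

Score conjugates as a fraction of all T cells. Compare beads carrying peptide-MHC alone with beads carrying both peptide-MHC and ICAM-1, which must share a bead. A lost ICAM-1 boost implicates the LFA-1 pathway, and should lead to adhesion assays and DNA tension probes before any filming.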